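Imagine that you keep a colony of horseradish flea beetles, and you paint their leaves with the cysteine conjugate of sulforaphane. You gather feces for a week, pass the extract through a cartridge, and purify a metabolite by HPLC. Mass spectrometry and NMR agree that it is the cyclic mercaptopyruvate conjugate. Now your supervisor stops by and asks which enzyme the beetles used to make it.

Those spectra come at the end of a long journey through gut, cartridge and column, and molecules can react all along the way. Your compound has a hydroxyl where the cysteine nitrogen was, so you want to answer "an aminotransferase." But there is a 4-amino analogue that keeps the nitrogen, and during purification it turns into your compound unaided.

So first, and above all, inject fresh crude extract, alongside one from beetles on a precursor-free diet. Your hydroxy form is at 296.009 in negative mode. Look earlier in the run for 295.025.

Second, repeat the measurement after every purification step, and keep reinjecting the amino fraction as it stands. If one peak fades while the other grows, you are watching conversion.

Third, if you want the amino form for NMR, take the short road. Freeze-dry the feces, extract with pure water, remove any co-eluting nitrile with dichloromethane, go straight to preparative HPLC, and freeze-dry again. You will still lose some, and acid has not been established as the culprit.

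Fourth, follow the nitrogen by feeding conjugate built from [¹³C₃,¹⁵N]cysteine. The amino form should gain four, and the hydroxy form three. Notice that both arrive at 299, so you need their retention times.

Fifth, remember sulfur-34. That isotopologue of the amino form can masquerade as co-eluting cysteine conjugate at 297, or 301 with label.

Finally, choose. Retained nitrogen suggests oxidation to an imine, then ring closure, making L-amino acid oxidases candidates. Before cloning, follow both products in tissue extracts while varying oxygen and keto acid. If the amino form never appears, even early, and a keto acid is required, pursue aminotransferases.

When you draw conjugate to amino form to hydroxy form, label the first arrow "proposed" and the second "spontaneous, possibly during workup," and say that hydroxy amounts may be inflated. All this rests on one beetle species and one isothiocyanate, with no enzyme identified, and transamination may operate alongside.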